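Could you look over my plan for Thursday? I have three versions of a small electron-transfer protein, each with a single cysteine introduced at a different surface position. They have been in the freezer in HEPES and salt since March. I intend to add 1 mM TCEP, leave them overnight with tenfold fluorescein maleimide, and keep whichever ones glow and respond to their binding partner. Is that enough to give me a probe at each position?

Check reduction before adding any dye. Stored cysteine variants can form disulfide dimers, and some resist TCEP. Run each variant on a nonreducing gel untreated, after TCEP, and after 30 minutes in 10 mM DTT. Use a treatment that leaves essentially only monomer. Desalt thoroughly, since DTT consumes maleimide, and immediately label with fivefold dye for two hours at room temperature, pH 7.4. Overnight reactions can label lysines, giving probes that still glow and bind, so confirm each attachment site by tryptic peptide mapping with tandem mass spectrometry.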